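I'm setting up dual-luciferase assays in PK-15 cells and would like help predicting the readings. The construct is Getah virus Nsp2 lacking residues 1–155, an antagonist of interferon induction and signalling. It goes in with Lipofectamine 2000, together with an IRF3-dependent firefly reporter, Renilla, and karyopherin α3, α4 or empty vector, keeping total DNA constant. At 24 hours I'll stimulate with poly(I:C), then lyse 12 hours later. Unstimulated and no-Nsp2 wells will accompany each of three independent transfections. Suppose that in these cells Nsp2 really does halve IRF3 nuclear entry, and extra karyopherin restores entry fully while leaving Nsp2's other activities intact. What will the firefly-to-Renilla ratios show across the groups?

The straightforward prediction is low ratios in unstimulated wells, a strong rise with poly(I:C), a smaller rise with Nsp2, and recovery when karyopherin α3 or α4 is added. Halving nuclear entry need not halve the ratio exactly, because promoter output is not necessarily proportional to nuclear IRF3.

Interferon feedback could complicate this. Twelve hours is long enough for secreted interferon to induce RIG-I, MDA5 and IRF7, which can boost the reporter. Nsp2 would blunt that boost even with IRF3 import restored. To erase the rescue, however, feedback would have to make IRF3 entry almost irrelevant to the signal. That is unlikely, since poly(I:C) activates existing IRF3 without needing interferon first, and your reporter responds to it directly. The Nsp2 wells with and without karyopherin also share the signalling block, so it cannot account for the difference between them. It could deepen the suppression and leave the rescued wells somewhat short of the control.

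The expected pattern therefore holds. Expressed as fold induction over matched unstimulated wells, the no-Nsp2 groups should be high, Nsp2 plus empty vector clearly lower, and Nsp2 plus either karyopherin back up towards the corresponding no-Nsp2 value. Recovery that stops short of 100% would still be consistent with fully restored IRF3 entry.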